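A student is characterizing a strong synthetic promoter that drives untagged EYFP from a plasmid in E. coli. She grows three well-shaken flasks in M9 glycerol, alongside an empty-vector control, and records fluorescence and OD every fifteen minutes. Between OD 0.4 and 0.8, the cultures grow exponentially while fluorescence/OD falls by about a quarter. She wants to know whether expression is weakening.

The meaning of a falling ratio depends on the reporter. The flavin-binding proteins EcFbFP and PpFbFP can lose signal per biomass under a steady promoter when strongly expressed in minimal medium, particularly with glycerol. Degradation contributes, and flavin shortage may too. EYFP, however, is a stable protein that forms its own chromophore using oxygen, which shaking supplies. The ordinary analysis therefore applies.

First subtract the control's fluorescence/OD from that of each culture to obtain c. Over the exponential window, fit ln(OD) against time for the growth rate μ, and ln(c) against time for the slope s. Net fluorescence production per biomass is then c(μ + s). This step matters because the ratio alone describes accumulated protein, which growth continually dilutes.

Here, a fall of one quarter over one doubling gives s/μ = ln(0.75)/ln(2), or about −0.4. Production is thus about 60% of what would hold the signal level. The student can report that expression continues but has weakened from its earlier level. She has no need to change reporters.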